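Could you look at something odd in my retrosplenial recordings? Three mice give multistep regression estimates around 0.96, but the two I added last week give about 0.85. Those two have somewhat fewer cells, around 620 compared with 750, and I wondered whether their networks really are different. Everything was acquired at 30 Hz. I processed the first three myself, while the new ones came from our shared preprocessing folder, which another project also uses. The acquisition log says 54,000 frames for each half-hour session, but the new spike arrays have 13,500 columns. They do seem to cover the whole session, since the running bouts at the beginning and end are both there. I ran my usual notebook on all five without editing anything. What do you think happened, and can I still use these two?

The new arrays were almost certainly downsampled by four, and your notebook is treating them as 30 Hz data. Dividing 54,000 by 13,500 gives exactly four, so each column spans 133 ms rather than 33 ms. Multistep regression gives m per time bin, and 0.96 to the fourth power is 0.85, just what you found. Both values correspond to a timescale of about 0.82 seconds, using tau = -dt/ln(m).

So yes, you should be able to use both mice, and nothing here suggests their networks differ. Having 620 cells rather than 750 should matter very little.

To confirm it, look in the shared folder's settings or script for a bin factor of four or a rate of 7.5 Hz, or ask whoever runs the other project. You can also sum one of your original arrays in blocks of four frames and run the notebook on it. It should drop to about 0.85.

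The cleanest fix is to reprocess the two raw movies with your own pipeline, saving the output outside the shared folder. That also removes any differences in cell detection, neuropil correction or deconvolution, which may explain the lower cell counts.

If the raw movies aren't available, bin your first three to 7.5 Hz and fit all five with dt set to 133 ms and the same lag range in seconds. That still gives about six bins per timescale, which is enough. Match the other project's method if you can, since averaging frames before deconvolution isn't quite the same as summing spikes afterwards. Taking the fourth root of the new estimates is fine for a provisional comparison, but don't interpolate the arrays back to 30 Hz, as that adds artificial correlation.

Also recheck anything else the notebook calculated from frame numbers for these two, especially event rates and alignment to running. Having it compute dt from session duration and column count will catch this next time.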